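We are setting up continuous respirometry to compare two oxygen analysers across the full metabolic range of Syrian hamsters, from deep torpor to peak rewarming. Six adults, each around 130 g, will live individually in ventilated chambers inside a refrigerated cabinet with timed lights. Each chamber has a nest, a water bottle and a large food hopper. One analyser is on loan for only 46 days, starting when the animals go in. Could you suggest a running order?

Those hoppers could delay hibernation for three months, whereas scarcity triggers it much sooner. Run the cabinet at 5 °C with eight-hour days and ordinary feeding for 21 days, which appears necessary for reliable cycling. Confirm weights of 115–135 g, then empty hoppers and caches. Supply 10 g of food, 5 g the following day and 3 g daily from then on, leaving water available. Plan your comparison from roughly day 31. Hamsters that cannot rewarm may die, so arrange explicit approval, rescue limits and daily breathing checks first.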